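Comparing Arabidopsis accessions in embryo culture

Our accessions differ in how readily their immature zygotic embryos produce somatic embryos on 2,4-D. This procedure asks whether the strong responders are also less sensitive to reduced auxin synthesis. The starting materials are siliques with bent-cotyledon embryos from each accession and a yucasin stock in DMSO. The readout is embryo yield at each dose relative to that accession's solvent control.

1. Keep all dissected embryos off yucasin for the first day, on solid B5 with 2% sucrose and 4.5 µM 2,4-D. This is the critical step, because immediate exposure can kill an entire plate, and a dead accession would be ranked as highly dependent on auxin synthesis.
2. Next day, move them to that medium plus 50, 100 or 150 µM yucasin, or solvent, all at 0.1% DMSO. Transferring the controls keeps handling comparable.
3. Log growing and bleached, arrested explants for every accession and dose. Thriving controls cannot reveal deaths caused by the inhibitor.
4. On day 14, switch to half-strength MS with 1% sucrose and no 2,4-D so that embryos develop. Count them on day 21.
5. Divide treated yield by control yield to allow for baseline differences. Rank accessions only at doses they survive, and repeat any zero of unknown viability.
6. Pilot each new accession with day 0 and day 1 exposure. The evidence for early lethality is one laboratory's unquantified observation, so tolerance needs checking locally.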